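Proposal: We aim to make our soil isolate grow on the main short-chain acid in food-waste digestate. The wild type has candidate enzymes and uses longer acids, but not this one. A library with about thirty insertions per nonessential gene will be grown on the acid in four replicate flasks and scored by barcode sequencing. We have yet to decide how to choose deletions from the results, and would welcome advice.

Review: Library coverage is the customary objection, but thirty insertions per gene is ample.

My concern is that candidates will be judged singly against a crowd that cannot grow. In that setting a tiny absolute gain becomes a giant relative one, while a change that pays off mainly in company looks minor.

Here the top repressor could score above +10 and still yield an almost useless strain. A trailing repressor, perhaps controlling a complementary reaction, would be passed over. Support for this is limited to one pair, which is enough to justify two extra strains.

The proposal should allow that the winner may need a second deletion that is ineffective alone. Add neighbouring chain lengths, including well and poorly used ones, and a glucose control. Shortlist all regulators with fitness above 1 and t above 4 on the target. Prefer a partner that scores strongly on related acids but not glucose, and adjoins catabolic genes with negative scores there. Commit to both in-frame singles and the double in round one. Choose among them by replicated growth curves against the wild type on each acid, and confirm depletion in the digestate.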